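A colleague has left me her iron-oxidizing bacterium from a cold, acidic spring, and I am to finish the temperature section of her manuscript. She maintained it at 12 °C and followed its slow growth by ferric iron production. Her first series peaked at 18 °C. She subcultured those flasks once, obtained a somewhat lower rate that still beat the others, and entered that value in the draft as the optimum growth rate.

The rate fell at the only transfer she made, and nothing shows that it has finished falling. Two points cannot distinguish a culture settling down from one gradually failing. If I accept the second value, I may publish an optimum at which the organism cannot be maintained.

I will restart from the stock with triplicates at 15, 18 and 21 °C and a 12 °C reference. Each line gets a minimum of three passages, with equal inocula taken at a set ferric iron concentration. For every flask, I will regress ln(ferric iron) on time over the exponential stretch and note the final amount. Sterile flasks will reveal any chemical oxidation.

A continuing drop in rate or yield compared with the reference disqualifies a temperature. If I cannot tell, I will keep transferring. The manuscript will name the quickest temperature that holds steady and describe any temporary burst separately.

I am extrapolating from a single ammonia-oxidizing strain, so 18 °C could yet survive the test. Any missing cold incubations should start now, since they may take about a year.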